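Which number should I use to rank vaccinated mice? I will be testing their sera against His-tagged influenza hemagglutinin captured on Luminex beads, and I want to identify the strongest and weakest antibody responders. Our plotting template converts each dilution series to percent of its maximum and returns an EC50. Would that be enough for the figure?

Bead titrations can plateau at very different heights, and both percent scaling and EC50 erase that difference. With infected adults' plasma on tag-captured SARS-CoV-2 spike, this is probably why EC50 ranks poorly while signal ranks well. Mouse vaccine sera need their own check. Titrate about 20 weak to strong sera in duplicate and overlay them unscaled. Excluding poor fits and prozone-suppressed points, compare EC50, curve area and 1/100 signal over empty beads with an independent quantitative assay by Spearman correlation. Build the figure from a readout that agrees well.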